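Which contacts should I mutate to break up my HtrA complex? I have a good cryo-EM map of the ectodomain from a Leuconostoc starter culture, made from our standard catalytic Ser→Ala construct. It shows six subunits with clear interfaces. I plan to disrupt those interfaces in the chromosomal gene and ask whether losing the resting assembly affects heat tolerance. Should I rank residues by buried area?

First establish that wild type has an assembly to lose. Ser→Ala can turn a monomeric HtrA into mostly hexamers, although nobody knows how commonly. Stripping bound peptides would still leave the mutation untested.

Revert your construct, keeping its tag and boundaries, since active ectodomains can purify intact. Check it by SDS-PAGE and β-casein digestion, then run both versions, without substrate, on a calibrated sizing column at 10, 50 and 200 µM. Believe the wild type, even if it gives monomers instead of the familiar trimer. In that case, your interfaces are mutant-associated, and their relevance in cells needs separate evidence.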